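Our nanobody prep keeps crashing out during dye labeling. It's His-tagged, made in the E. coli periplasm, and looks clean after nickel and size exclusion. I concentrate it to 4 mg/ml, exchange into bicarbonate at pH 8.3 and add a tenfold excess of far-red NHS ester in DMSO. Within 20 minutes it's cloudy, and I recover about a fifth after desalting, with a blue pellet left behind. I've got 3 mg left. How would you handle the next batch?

You're most likely overlabeling it. Far-red dyes are often hydrophobic, and several on a small protein will bring it down, which fits the blue pellet. I'd drop to a twofold excess of a sulfonated dye, such as Alexa Fluor 647 or sulfo-Cy5, with protein at 1 mg/ml. Check your current dye, because plain Cy5 is a common culprit.

Use 100 µg pilots first. For a 15 kDa nanobody, that's about 6.7 nmol, needing 13 nmol of dye. Include 150 mM NaCl, add dye slowly while mixing, and keep DMSO below 5%. Label for an hour at room temperature in the dark, quench with 50 mM Tris, spin and desalt.

Run one tube in bicarbonate, one in PBS at pH 7.4 for two hours, and a bicarbonate control with DMSO alone. If the control clouds, the buffer or solvent is responsible. Your pI may be near 8.3, in which case PBS should help. If only the dye tubes cloud, reduce to equimolar dye.

Aim for 0.5 to 1 dye per nanobody, correcting A280 for dye absorbance, and confirm binding before scaling up to 1 mg. If even light labeling fails, make the next prep with a C-terminal cysteine for maleimide labeling, which leaves the lysines untouched.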